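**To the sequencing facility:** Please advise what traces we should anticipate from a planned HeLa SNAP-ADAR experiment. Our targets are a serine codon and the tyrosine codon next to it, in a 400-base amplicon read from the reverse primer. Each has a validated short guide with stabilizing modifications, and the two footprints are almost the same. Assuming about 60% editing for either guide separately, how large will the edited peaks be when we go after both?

**Reply:** Your forecast hangs on how two binders share a single address. It is natural to picture a fixed supply of targets being split between them. Yet a measurement of accumulated changes counts past visits, and if the visits are short, both binders can have reached the same targets.

A Sanger trace is such a measurement, since it shows edits whether or not any guide was still attached. Predicting 30% each would probably be too pessimistic, and could steer you into needless staggering or a dual-site design.

These guides appear to move off after editing, so overlap need not cost you yield. Expect roughly 60% at each position, provisionally, as the evidence is slim. Transfect both in one mix at their validated doses. They draw on one enzyme pool, which can run out near 5 pmol per 96-well if each guide recruits two enzymes. Send us that sample, plus each guide paired with a distant recruiting guide at matched total dose, and reconsider the single mix only if the overlapping pair alone reads low.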